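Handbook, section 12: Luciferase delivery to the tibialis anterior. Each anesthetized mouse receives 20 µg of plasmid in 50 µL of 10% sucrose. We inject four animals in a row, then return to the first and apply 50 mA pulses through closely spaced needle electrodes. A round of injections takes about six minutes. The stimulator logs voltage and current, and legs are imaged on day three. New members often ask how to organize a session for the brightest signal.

The first mouse waits six minutes, which outlasts the electrical benefit of sucrose. This carrier lowers conductance, strengthening the field at fixed current, but roughly 40% of the drop disappears within a minute and all of it by five. Finish each mouse before injecting the next.

1. Measure uninjected conductance, G = I/V, with your working electrodes and settings, because gain is judged against this baseline.
2. Arm the stimulator first, allowing about twice the baseline voltage. Lower conductance demands more voltage: 50 mA through 0.5 mS takes 100 V.
3. Mount the electrodes on the injection needle so that repositioning costs little time.
4. Inject, center the electrodes in the bolus and pulse immediately. This step matters most, since a minute's wait can cost about half the expression.
5. Log the delay and keep it constant so that animals are comparable.
6. Estimate relative field as G_baseline/G_pulse. At one or below, assume no gain and check timing, placement and leakage.

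These timings rest on limited evidence, so check new setups at zero, one and five minutes in separate muscles, measuring conductance and light output.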